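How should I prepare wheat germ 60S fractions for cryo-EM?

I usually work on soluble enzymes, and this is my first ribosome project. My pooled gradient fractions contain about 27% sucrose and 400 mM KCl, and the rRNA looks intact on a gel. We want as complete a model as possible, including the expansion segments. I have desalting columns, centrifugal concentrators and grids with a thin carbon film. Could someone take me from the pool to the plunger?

The usual route is to desalt into sugar-free buffer to improve contrast, but isolated subunits can aggregate or denature that way, even on carbon. With too little sucrose you may also get an excellent core surrounded by disordered rRNA, which is easily mistaken for natural flexibility. What matters most is retaining sucrose both in the concentrator and on the grid.

1. Add five volumes of diluent to one of pool, aiming for 12% sucrose and 90–100 mM KCl. Calculate each solute as (6 × target − pool)/5. Your diluent needs 9% sucrose and 40 mM KCl for a 100 mM target, plus 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Spin-concentrate to about 2 µM. Skip the columns and any repeated sugar-free washes. You can snap-freeze this stock.
3. Just before making grids, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM subunits in 1.2% sucrose. For any other dilution, adjust the sucrose separately.
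4. Put 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.
5. Screen somewhat higher and lower sucrose for aggregation and contrast. If you can, use tomograms to check ice thickness, particle depth and crowding at hole edges.
6. See whether weak regions of the map share a face that might touch an interface. Before interpreting them, repeat with more sucrose and compare maps from equal particle numbers, both filtered to about 6 Å. Density that returns suggests preparation damage, although the L1 stalk and expansion segments will remain somewhat blurred by real motion.

The evidence is thin and comes from human 60S, and neither the mechanism nor the optimum is settled, so do run the screen for wheat.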